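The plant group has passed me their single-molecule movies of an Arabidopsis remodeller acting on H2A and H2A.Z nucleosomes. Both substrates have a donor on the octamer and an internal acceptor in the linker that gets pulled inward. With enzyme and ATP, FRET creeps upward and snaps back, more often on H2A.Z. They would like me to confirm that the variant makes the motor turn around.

That acceptor has to squeeze into the wrapped core. If it catches there, each snap could be a failed attempt, and I might be comparing how two octamers tolerate a dye.

So my first request is a native sliding gel for each histone type, with their exact construct beside unlabelled and exit-labelled versions, using matched linkers and conditions. I'll compare product positions and the fraction shifted, meaning product intensity over total nucleosome intensity.

I also need movies of nucleosomes alone, with enzyme only, and with enzyme plus a non-hydrolysable analogue. Mere binding can give about half the rise and just as many resets. Within one octamer labelling class, with blinks and bleaches removed, I'll credit hydrolysis only with what exceeds those controls.

If the entry label reduces sliding, I'll report inward movement with possibly dye-induced resets, and compare the variants again using an exit dye and a long entry linker. If sliding is normal and resets need ATP, turning around stays plausible. The obstruction evidence rests on one enzyme and one label site, and labs disagree, so I have to test this plant protein directly.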